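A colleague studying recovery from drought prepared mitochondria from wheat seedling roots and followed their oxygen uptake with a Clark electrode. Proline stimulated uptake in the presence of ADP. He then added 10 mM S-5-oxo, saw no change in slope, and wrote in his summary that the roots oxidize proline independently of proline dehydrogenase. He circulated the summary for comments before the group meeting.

Most people would also reach for S-5-oxo first, since it is billed as the second-generation inhibitor. However, its failure cannot exclude the enzyme. Even within mice, that concentration curbs proline respiration in liver mitochondria without appreciably affecting kidney, whereas tetrahydro-2-furoic acid (THFA) curbs both. He should repeat the recording on 5 mM proline alone with 2 mM ADP, testing 2, 5 and 10 mM THFA against vehicle. Dose-dependent slowing would undercut his conclusion. Wheat needs its own validation, so he should also test equal doses of both compounds on enzyme activity in permeabilized root mitochondria.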